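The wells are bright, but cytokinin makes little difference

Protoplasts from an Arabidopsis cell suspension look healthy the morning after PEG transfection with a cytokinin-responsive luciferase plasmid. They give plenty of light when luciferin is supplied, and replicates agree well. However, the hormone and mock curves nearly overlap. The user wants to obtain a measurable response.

Most people first add more hormone, but shortening the rest is the better move. Luciferase accumulates overnight without stimulation and probably drowns out new synthesis, which baseline normalization cannot correct. Transfect early, add 200 µM D-luciferin about 6 hours after the washes, and read for an hour. Then apply 1 µM trans-zeatin or mock and continue recording. Native targets should respond by qPCR even after an overnight rest, confirming responsive cells. Because this timing reflects one culture, check 4 and 8 hours too, favoring clear separation over brightness.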